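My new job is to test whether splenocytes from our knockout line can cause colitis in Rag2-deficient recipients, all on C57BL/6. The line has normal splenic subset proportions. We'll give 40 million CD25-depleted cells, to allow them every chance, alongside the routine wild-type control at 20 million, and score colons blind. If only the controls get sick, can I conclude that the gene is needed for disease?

I'd want to argue that the cells failed even at double strength. But that presumes that more of a mixed population always does more of the same thing. Cells that multiply and cooperate can behave differently once there are enough of them, and matching percentages won't reveal it.

Here even wild-type cells can stop causing colitis at 40 million. That dose brings the conventional CD4 pool to around 6 million, at which point B cells and undepleted CD25−Foxp3+ cells enable regulatory T cells to recover. I could be crediting the gene's loss with protection that came from the dose.

So I couldn't draw that conclusion, since doubling alone can explain healthy recipients. I'll stain both preparations for CD4, CD25, Foxp3 and CD19, and give each group about 3 million CD4+CD25− cells, roughly 20 million splenocytes. If we keep the high-dose knockout arm, it gets its own high-dose wild-type control. I'll compare histology around day 28, and only between matched doses.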